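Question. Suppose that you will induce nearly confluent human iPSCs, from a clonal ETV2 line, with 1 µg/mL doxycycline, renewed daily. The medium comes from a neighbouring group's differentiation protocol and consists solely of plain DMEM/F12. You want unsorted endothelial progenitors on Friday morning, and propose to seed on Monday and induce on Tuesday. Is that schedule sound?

Model answer. Doxycycline running down is no concern, because it is replaced every day. The borrowed medium is more interesting, since another group's recipe can import ingredients that oppose a different conversion. In ETV2-only induction, insulin lowers purity, and medium based on Advanced DMEM/F12, which contains it, gives only about 30% CD31+CD144+ cells, possibly also because its richness lets unconverted cells linger.

That trouble requires the extra ingredients to be present, and this recipe has none. Dense cultures in plain DMEM/F12 normally pass 95% in three days, without net growth. The schedule therefore stands. Seed about 2 million cells per six-well well on Monday, rinse and induce on Tuesday morning, feed on Wednesday and Thursday, and harvest on Friday.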